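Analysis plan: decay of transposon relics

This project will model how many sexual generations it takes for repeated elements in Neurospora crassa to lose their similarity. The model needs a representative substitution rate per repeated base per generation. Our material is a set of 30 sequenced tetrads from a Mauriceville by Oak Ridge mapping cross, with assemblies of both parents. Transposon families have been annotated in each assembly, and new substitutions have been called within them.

Repeat-induced point mutation (RIP) works in each parental nucleus before fusion, so one cross contains two separate rates. Mauriceville (FGSC 2225) has little RIP activity, and mating with a proficient strain does not restore it. Pooling its elements with Oak Ridge's would roughly halve the rate and double the predicted decay time.

We will therefore estimate each parent independently. Repeats will be defined by self-alignment at over 65% identity across at least 100 bp. Substitutions segregating 2:2 will be scored once per tetrad and attributed using flanking markers. For each parent:

Rate = repeat substitutions / (simulated recovery fraction × repeated bases in that parent × 30).

A parent will enter the main model only after we have examined its rid gene and found strand-biased clusters of C-to-T or G-to-A changes among its new mutations. Old AT-rich relics do not demonstrate present activity.

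Mauriceville will be modeled separately at its measured rate, since the completeness of its defect is uncertain. Predictions will be labeled as specific to Oak Ridge until further proficient backgrounds have been measured.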